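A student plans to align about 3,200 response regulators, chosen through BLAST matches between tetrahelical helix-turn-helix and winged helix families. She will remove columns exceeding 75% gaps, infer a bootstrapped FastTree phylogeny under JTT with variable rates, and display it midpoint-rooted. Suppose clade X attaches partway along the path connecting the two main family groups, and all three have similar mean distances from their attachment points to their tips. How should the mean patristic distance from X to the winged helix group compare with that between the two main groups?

A clade can look intermediate simply because of how a tree is displayed, so it is worth asking whether midpoint rooting matters here. Patristic distance is the sum of branch lengths between two tips, and moving the root changes neither that sum nor where X joins the path between the main groups. Rooting affects which group appears to branch first, but has no effect on this comparison.

A long branch leading to X could also outweigh its intermediate position. However, its mean distance from its attachment point to its tips includes that stem, and you have specified that this is similar for all three groups. Call that shared depth h, and let X attach at distance a from the tetrahelical group's attachment point and b from the winged helix group's. The mean distance between the main groups is then about 2h + a + b, while that from X to the winged helix group is about 2h + b. Reversing the order would require X's depth to exceed the tetrahelical group's by more than a, which is unlikely with similar depths unless X attaches almost at that end.

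She should therefore find that X is closer to the winged helix group than the two main groups are to each other, by approximately a. Even if X attaches halfway, its distance will be more than half the distance between them, because both include the tip depths. This describes the fitted tree and does not by itself make X an ancestral intermediate.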